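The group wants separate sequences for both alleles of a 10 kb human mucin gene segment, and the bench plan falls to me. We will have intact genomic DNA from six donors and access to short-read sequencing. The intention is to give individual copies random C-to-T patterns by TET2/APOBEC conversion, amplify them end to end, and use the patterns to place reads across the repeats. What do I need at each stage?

The thing to get right is that 5-methyl-dCTP goes into two separate stages. It would be easy to drop it once the patterns exist. However, converted molecules of about 10 kb amplify poorly or not at all with standard dNTPs, and efficiently when it is included. I might otherwise spend weeks replacing template that was never damaged.

1. I'll copy the segment by PCR with dCTP and 5-methyl-dCTP at 1:1, leaving about 40–60% of cytosines methylated at random.
2. I'll set aside an unconverted aliquot to sequence, so I can restore the true bases later.
3. I'll protect the methylated cytosines with TET2 and deaminate the rest completely with APOBEC. Bisulfite marking is workable to about 5 kb, which is too short here.
4. I'll amplify with 5-methyl-dCTP in the mix again, using nested primers whose sites largely resist conversion on one strand. The long-range polymerase must read uracil and accept the modified nucleotide. Methylcytosine pairs with G, so the patterns will carry through. The best ratio for this stage isn't known, and I'll simply try 1:1 first.
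5. Before committing all six donors, I'll split one converted sample between that reaction and one with standard dNTPs. I'll match total cytosine nucleotide, magnesium and cycling, and compare full-length bands on a gel.
6. I'll sequence the product, assemble by pattern, and correct the converted positions using the unconverted reads.

Step 5 matters because the benefit rests on a passing observation at one region. Its cause and size are unknown, and a better-tuned ordinary PCR might do as well. Any effect on fidelity is also unsettled, and I must remember the product's artificial methylation if a later step is sensitive to it.

If neither tube works, I'll check template integrity, primers and polymerase. If standard dNTPs do at least as well, I'll use them. If the additive gives more full-length product, all six donors get it.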